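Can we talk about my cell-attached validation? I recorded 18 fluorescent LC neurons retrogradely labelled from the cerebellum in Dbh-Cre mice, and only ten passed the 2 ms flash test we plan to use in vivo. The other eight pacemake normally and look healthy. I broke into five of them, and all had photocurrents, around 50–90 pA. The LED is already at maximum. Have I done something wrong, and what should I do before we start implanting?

I doubt you've done anything wrong. The likeliest explanation is that 2 ms is too short for those photocurrents. A current of 50 to 90 pA for 2 ms delivers 0.1 to 0.18 pC, which moves a cell of, say, 60 pF by only 2 to 3 mV, plus a little as the channels close. That will fire an LC neuron only when it is already near threshold. All five cells you checked have functional opsin, so your test is producing false negatives.

With the LED at maximum, lengthen the pulse and tag on firing rate, since latency and jitter here largely reflect photocurrent size. Before implanting, I'd do the following:

- Give ten to twenty 1 s pulses, 15 to 20 s apart, in cell-attached mode near body temperature. Count a consistent rate increase with matching waveforms as a tag.
- Run 2, 5, 10, 20, 50, 100 and 200 ms pulses, with 30 to 50 trials each, 3 to 5 s apart. Weak cells may need 100 ms or more. Report latency and jitter, but don't reject cells for poor locking.
- Compare responses with sham windows of equal length, because a pacemaker will fire during long pulses anyway.
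- Repeat in a few cells with synaptic blockers, and test nonfluorescent neighbours. Slow responses can count because LC cells appear to inhibit rather than excite their neighbours, but that may not hold in your preparation. They can be electrically coupled, which those blockers won't prevent. Also confirm that expression is confined to DBH-positive cells.
- Measure irradiance at the slice and repeat at lower power. Cells a few hundred microns from an implanted fibre may receive less light, so you want some margin.

If 1 s still fails, check whether light or expression is limiting. Photocurrent that is still rising at full LED power calls for better optical coupling or a laser. If it has plateaued, allow longer expression, around six weeks if you have been using three or four, or try a better retrograde vector or a more sensitive opsin such as ChRmine, accepting slower kinetics.

Once most labelled cells pass and their neighbours don't, go ahead and implant. Interleave two or three pulse durations in vivo, including 1 s, and don't assume that untagged units lack a cerebellar projection.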